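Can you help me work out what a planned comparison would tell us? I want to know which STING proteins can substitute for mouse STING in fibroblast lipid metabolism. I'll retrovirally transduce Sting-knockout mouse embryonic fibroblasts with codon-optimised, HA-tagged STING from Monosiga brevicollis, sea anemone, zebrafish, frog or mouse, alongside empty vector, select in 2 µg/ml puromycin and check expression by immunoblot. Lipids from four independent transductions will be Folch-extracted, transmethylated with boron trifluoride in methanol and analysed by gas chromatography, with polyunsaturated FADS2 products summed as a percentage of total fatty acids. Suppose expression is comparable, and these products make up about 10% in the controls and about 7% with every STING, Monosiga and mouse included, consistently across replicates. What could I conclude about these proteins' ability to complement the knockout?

I'd start with the benchmark. Mouse STING lowers these products from 10% to 7%, a 30% relative fall that fits its known restraint of FADS2, and every other version matches it at comparable expression.

Could the Monosiga result be peculiar to placing it beside a mouse enzyme? It might well do something different in a choanoflagellate, but the question is whether it substitutes in mouse fibroblasts. The mouse setting is exactly the test required, so that doubt only limits claims about its native role.

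I also wonder whether identical effects could reflect a general burden of expression. Empty vector covers transduction and puromycin, though not an extra membrane protein in the endoplasmic reticulum. Still, that burden would have to remove nearly a third of these fatty acids, mimicking the expected action of mouse STING. An unrelated membrane protein would test this, but shared STING activity seems likelier.

I would conclude that Monosiga, anemone, zebrafish and frog STING all complement the knockout for this fatty acid phenotype, about as well as mouse STING at the expression levels tested. That is consistent with an anciently conserved capacity, although it doesn't establish direct FADS2 binding or what each protein does in its own organism.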